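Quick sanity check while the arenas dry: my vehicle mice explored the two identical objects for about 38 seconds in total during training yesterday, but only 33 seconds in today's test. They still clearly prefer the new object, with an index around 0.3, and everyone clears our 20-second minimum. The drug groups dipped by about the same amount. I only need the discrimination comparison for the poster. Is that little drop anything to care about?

No, that drop is nothing to worry about. Mice commonly explore a little less on the second day because the arena and one of the objects are familiar. Yours all clear the minimum, and the similar dip across groups gives no hint of a drug effect on activity or motivation. An index around 0.3 is a healthy preference, and it already adjusts for total exploration.

Go ahead with the discrimination comparison. For the poster, plot individual mice with a line at zero for chance, and give each group's total exploration in the caption, which answers the usual question about sedation.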